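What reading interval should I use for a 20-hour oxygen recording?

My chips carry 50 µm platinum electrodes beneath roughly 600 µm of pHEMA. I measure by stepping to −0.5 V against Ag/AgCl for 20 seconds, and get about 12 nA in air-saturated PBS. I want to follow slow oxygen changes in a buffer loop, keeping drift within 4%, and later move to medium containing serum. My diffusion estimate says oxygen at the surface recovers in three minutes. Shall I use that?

Use hourly readings to begin with. Your diffusion estimate misses a larger problem, which is that frequent pulses can increase the current magnitude under thick pHEMA and imitate rising oxygen. Three-minute spacing means 400 pulses, for which you should anticipate a false gain of around 40%. Changes to the polymer may be responsible, although the mechanism is unsettled.

1. Decide whether you need more points. Your coating takes nearly 40 minutes to show 90% of a step, so rapid sampling reveals little extra. Events lasting a few minutes require a faster membrane.

2. Cap the total pulse count. Use interval ≥ kT/E, where k is percentage drift per pulse, T is duration and E is acceptable percentage drift. With k ≈ 0.1, you get 0.1 × 1,200 / 4 = 30 minutes, or 40 pulses. This scaling has thin support, so verify it on your chips.

3. Run at least three sensors every 30 minutes and a separate three hourly for the full 20 hours. Use protein-free buffer, and keep oxygen and temperature constant.

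4. Average the final 5 seconds of every pulse and regress the magnitude against time in minutes. For each sensor, compute k = 100 × slope × interval / initial magnitude. Similar values across the groups support planning by pulse count. Put your own k back into step 2.

5. Lengthen the interval if either the drift or the spread is too large. A shared correction works badly because frequently pulsed sensors diverge.

6. Take air-saturated readings before and after the real recording. A gain suggests pulsing drift, and a loss suggests fouling.

Before moving to serum, test fouling separately with hourly pulses beside a buffer control. Protein can cost roughly a fifth of the signal in a day, so the two errors may conceal each other. Remeasure k whenever you change the coating, potential or pulse length.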